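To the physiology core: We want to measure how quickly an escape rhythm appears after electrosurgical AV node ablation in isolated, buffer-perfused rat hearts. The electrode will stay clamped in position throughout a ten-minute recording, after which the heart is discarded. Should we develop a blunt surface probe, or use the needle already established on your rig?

Reply: Metal energized inside tissue tends to adhere and to tear it when pulled free. In a living rat, a needle can cause fatal bleeding this way, although laboratories' results vary. That is the reason to pilot a polished 0.8 mm tip, rested between fat pad and aorta, for survival surgery.

The tear requires withdrawal, however, and your electrode won't move until the data are collected. It may well stick, but it can then damage only a heart you have finished with. Use the established needle at its normal settings, and check as usual that each trace shows P waves dissociated from the ventricular beats.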